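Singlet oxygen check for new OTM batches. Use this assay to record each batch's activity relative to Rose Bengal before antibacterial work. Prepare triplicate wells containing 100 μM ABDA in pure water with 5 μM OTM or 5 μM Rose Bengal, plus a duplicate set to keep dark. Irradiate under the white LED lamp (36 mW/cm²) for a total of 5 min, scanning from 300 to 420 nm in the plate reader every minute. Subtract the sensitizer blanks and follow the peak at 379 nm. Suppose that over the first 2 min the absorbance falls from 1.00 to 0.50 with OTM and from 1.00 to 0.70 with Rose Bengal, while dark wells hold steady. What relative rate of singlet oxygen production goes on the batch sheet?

ABDA loss is approximately first order, so compare the logarithms of the absorbance ratios. OTM gives ln(1.00/0.50)/2 = 0.35 per min and Rose Bengal gives ln(1.00/0.70)/2 = 0.18 per min, a ratio of about 1.9.

Steady dark wells exclude a light-independent reaction, but they do not test whether the lamp bleaches ABDA directly. To distort the ratio, that bleaching would have to be a sizeable share of the loss within 2 min. ABDA absorbs mainly below about 410 nm, where a white LED emits very little, so direct loss should be slight. It would also add equally to both rates, pulling the ratio toward 1. Even correcting for an assumed 2% direct loss would only move the result from 1.94 to 2.00.

The calculated ratio therefore holds. Record the batch's singlet oxygen production rate as **about 1.9 times that of Rose Bengal** (5 μM each in water, white LED at 36 mW/cm², ABDA decay at 379 nm over 0 to 2 min).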